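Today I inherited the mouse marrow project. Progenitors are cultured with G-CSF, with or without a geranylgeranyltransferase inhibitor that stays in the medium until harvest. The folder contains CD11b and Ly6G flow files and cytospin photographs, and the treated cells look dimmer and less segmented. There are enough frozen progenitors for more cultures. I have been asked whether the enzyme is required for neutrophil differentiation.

Both antigens have to reach the membrane, and vesicle traffic relies on prenylated proteins. In HL60 cells, continuous L-778,123 suppresses surface CD11b and lobulation despite strong granulocytic transcription. My slides and flow files could therefore agree and both mislead me. That evidence covers one drug in one line, with trafficking only inferred, so I must test it here.

I'll base my answer on RNA. I need cultures with and without G-CSF, each with inhibitor or vehicle, plus starting cells in case the uninduced cultures survive poorly. I'll measure Itgam, Itgb2 and Jaml by RT-qPCR, checking that G-CSF normally induces them here and that my reference stays steady. Induction resembling the G-CSF control, well above the uninduced cultures, would mean the program proceeds.

I'll also wash duplicates at 24 hours, restore G-CSF to both vehicle and inhibitor arms, and test surface markers and burst at harvest. Their appearance would support that reading even without segmentation. I'll only write "block" if viable cells also fail to induce the transcripts.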